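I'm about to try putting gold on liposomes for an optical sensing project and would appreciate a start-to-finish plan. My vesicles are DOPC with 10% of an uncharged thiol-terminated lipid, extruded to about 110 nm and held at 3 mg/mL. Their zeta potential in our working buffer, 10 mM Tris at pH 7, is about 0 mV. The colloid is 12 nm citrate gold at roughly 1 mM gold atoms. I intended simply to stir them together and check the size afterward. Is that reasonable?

Yes, go ahead with direct mixing. It fails when a lipid such as DPSH, with its anionic phosphate, makes the membrane negative enough to repel citrate gold in low salt. Those vesicles need to be made positive first. Your thiol lipid is uncharged, and your reading in the working buffer confirms a neutral membrane, so you have no such barrier and need neither cationic lipid nor acid.

1. Set aside some bare vesicles and some gold as references. Dilute each to the concentration it will have in the mixture, then record its size distribution, Z-average, polydispersity and absorbance spectrum.
2. Place 220 µL of colloid in a clean vial and start stirring. Add 100 µL of your liposomes. Keep the salt low so that the gold remains stable.
3. Leave the vial stirring at room temperature for two hours. A blue colour or sediment warns of aggregation.
4. Set up a few more vials with higher and lower proportions of gold. The volumes above come from other formulations, so your best ratio may differ.
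5. Measure each product by light scattering. Look for the Z-average to increase by something like two particle diameters, with polydispersity staying near or under 0.2 and no separate peak from gold or aggregates. Require these signs together, because the fitted vesicle peak can shift without any binding.
6. Record the absorbance and subtract the bare-vesicle spectrum. A small redshift is compatible with attachment, whereas strong broadening toward long wavelengths suggests clustered gold.
7. Select the most gold-rich preparation that passes these checks, bearing in mind that a size increase does not prove full coverage.
8. Repeat that ratio with plain DOPC vesicles. Gold can adsorb to membranes without sulfur, so you need this comparison before crediting the thiols. Even with it, your evidence for Au–S bonds will be indirect.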